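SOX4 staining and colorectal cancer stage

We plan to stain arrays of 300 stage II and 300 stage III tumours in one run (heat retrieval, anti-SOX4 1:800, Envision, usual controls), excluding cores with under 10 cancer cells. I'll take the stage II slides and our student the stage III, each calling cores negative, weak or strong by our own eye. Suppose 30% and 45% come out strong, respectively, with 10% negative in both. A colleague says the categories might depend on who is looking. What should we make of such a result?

Staining intensity is continuous, and each observer decides where weak ends and strong begins. A difference in that threshold would matter little if both of you scored an equal mix of stages. Here, however, one person scores all of stage II and the other all of stage III, so any difference between you goes straight into the stage comparison.

Could it be large enough? Your figures would be 10% negative, 60% weak and 30% strong for stage II, against 10%, 45% and 45% for stage III. The student would only need to call strong about a quarter of the cores that you would call weak. That is quite plausible for two people judging brown staining by eye without shared standards, especially with no moderate category for borderline cores.

The matching negative rates do not settle it. Deciding whether there is any stain is a separate and usually easier judgement, and two people can agree on it while dividing the positives differently. Staining in one run removes batch variation but leaves the reading untouched. Likewise, 300 tumours per group would make the gap statistically convincing without showing whether stage or observer caused it, and no adjustment can separate two factors that coincide completely.

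The remedy needs no new staining. Agree on reference images and on how nuclear intensity and the fraction of stained cancer cells define each category. Code and shuffle the core images so that stage is hidden, then have both people score them all independently. Report agreement, for example as weighted kappa, and compare stages within each observer's scores.

Your colleague is right. As planned, 30% versus 45% could not be taken as evidence that SOX4 staining rises with stage, so change the scoring allocation before you start.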